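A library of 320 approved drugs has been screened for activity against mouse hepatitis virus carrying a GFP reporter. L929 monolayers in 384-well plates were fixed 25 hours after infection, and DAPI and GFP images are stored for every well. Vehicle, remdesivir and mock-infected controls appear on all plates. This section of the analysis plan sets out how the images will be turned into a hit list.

Score every well for three things: nuclear count, GFP area and syncytia detected without reference to GFP. By this hour, some fused cells may have died and gone dark without detaching. A fluorescence gate treats them as uninfected, which can lower the vehicle baseline and conceal real hits.

The pipeline will segment nuclei, retaining large clumps, and join close neighbours using SplitOrMergeObjects in CellProfiler. We will tune the joining distance and minimum cluster size to recover manually outlined syncytia, dark ones included, while leaving mock wells of similar density almost empty. Mock wells will also set the GFP threshold. Both cluster count and cluster area will be saved, since merging syncytia reduce the count.

For each infection measure, percent inhibition will equal 100 × (vehicle − drug) / (vehicle − mock), using that plate's control means. Hits must reduce GFP and syncytia while preserving cell number, as remdesivir should.

How much dark syncytia bias a screen is not established, so we will overlay the masks and tabulate their share by treatment.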